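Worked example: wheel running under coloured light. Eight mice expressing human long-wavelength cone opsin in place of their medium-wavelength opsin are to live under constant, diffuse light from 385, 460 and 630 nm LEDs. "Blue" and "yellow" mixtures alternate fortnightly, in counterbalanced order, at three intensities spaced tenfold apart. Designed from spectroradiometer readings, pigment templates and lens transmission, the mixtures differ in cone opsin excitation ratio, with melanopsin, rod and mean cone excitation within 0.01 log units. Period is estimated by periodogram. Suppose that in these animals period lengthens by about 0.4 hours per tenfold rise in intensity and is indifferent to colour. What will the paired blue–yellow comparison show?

Let's start with what differs between blue and yellow besides colour. Each mouse is its own control, so its intrinsic period cancels. Errors in the calculated match need not cancel, because the mixtures use different LED proportions. If our lens transmission or pigment templates are slightly wrong, especially at 385 nm, one mixture could be consistently brighter to melanopsin or rods, and counterbalancing would not remove that.

We can size this using the intensity slope. At 0.4 hours per log unit, the specified 0.01 log mismatch gives 0.004 hours, or about 14 seconds. Suppose the real mismatch is ten times worse, at 0.1 log units. We then get 0.04 hours, under three minutes, which is around or below what a fortnight's periodogram can resolve. To produce a convincing 0.2 hour difference, we would need a 0.5 log error, or about threefold. That is implausible with measured spectra, well-characterised pigments and lens correction.

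We should also consider aftereffects, since period in one fortnight can carry some memory of the previous light. But if colour has no effect and effective brightness is matched, there is little colour-specific history to carry over, and counterbalancing spreads any gradual drift across both mixtures.

So we expect the paired blue–yellow difference to be essentially zero at all three intensities, with individual mice scattering on either side. Both colours should show period lengthening by about 0.8 hours from dimmest to brightest, along overlapping lines, with no appreciable colour effect or interaction with intensity.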